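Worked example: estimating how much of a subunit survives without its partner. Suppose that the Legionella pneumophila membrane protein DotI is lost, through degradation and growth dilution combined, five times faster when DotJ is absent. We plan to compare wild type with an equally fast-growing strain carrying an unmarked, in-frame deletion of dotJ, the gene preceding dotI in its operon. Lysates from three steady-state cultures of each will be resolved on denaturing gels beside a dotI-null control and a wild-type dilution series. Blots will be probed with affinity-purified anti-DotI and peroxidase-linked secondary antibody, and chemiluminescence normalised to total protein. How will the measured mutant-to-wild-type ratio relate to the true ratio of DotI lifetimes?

A protein at steady state is made as fast as it is lost. If DotI is synthesised at rate s and lost with first-order rate constant k, covering both degradation and dilution, its abundance is s/k. Its mean lifetime is 1/k, so abundance equals synthesis rate multiplied by lifetime. A ratio of abundances therefore equals the ratio of lifetimes whenever the two strains make the protein at the same rate.

Deleting the upstream gene could break that equality if it reduced dotI transcription or translation. Such polarity usually comes from an inserted cassette, a premature stop codon or removal of the downstream ribosome-binding site. An unmarked, in-frame deletion introduces neither a cassette nor a premature stop, and it normally retains the end of the gene, so ribosomes still terminate in the usual place beside dotI. Equal synthesis is the reasonable expectation.

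The blot then has to report abundance proportionally. Denaturation separates DotI from DotJ, so the antibody sees the same polypeptide in both strains. The null control identifies the correct band and its background, total protein corrects for loading, and the wild-type dilution series converts chemiluminescence into relative amount even if the response is not perfectly linear.

With loss five times faster in the mutant, the calculation is:

Mutant/wild type = (s/5k)/(s/k) = 1/5.

The measured ratio should be about 0.2, matching the true ratio of lifetimes within the scatter of the three cultures. The mutant band should resemble the fivefold dilution of wild-type lysate. No further correction for growth is needed, because the lifetimes being compared already include dilution.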